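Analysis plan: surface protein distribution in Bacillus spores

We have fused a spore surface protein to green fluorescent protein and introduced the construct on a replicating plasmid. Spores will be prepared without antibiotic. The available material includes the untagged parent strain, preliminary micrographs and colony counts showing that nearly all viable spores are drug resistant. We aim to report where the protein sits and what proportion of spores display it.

Proportions will come from direct scoring of a single-copy chromosomal fusion. Plasmid fusions can leave many spores dark even above 99% marker retention, because resistance does not show that the mother cell made the protein or that it matured, assembled and stayed attached.

We will integrate the fusion at the amylase locus, keeping its native promoter and ribosome binding site. We expect a dimmer signal but more consistent labeling, typically above 90%. That expectation rests on exosporium proteins in one species, and the plasmid shortfall is unquantified, so we will measure both strains.

In each of three independent preparations, we will select 300 spores in brightfield, then score fluorescence against the untagged parent. We will report p = fluorescent spores / n, where n is the number scored, with standard error sqrt(p(1 − p)/n). Localization patterns will be tabulated separately among labeled spores.

For the plasmid strain, retention will be measured in the same batches. Darkness exceeding the drug-sensitive fraction will not be attributed to marker loss, or called natural heterogeneity without support from the integrated strain.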